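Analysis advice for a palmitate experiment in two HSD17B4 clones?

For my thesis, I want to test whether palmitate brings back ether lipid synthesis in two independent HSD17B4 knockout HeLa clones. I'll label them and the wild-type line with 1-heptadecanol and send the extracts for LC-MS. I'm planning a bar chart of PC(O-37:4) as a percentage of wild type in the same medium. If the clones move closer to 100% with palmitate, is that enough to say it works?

No, because those bars can rise while the clones' PC stays exactly the same. Palmitate markedly lowers labeled ether PC in wild-type HeLa cells and leaves it unchanged in HSD17B4 knockouts, so the gap closes from above. The recovery shows up in labeled ether PE, which palmitate restores almost fully in the knockout and lowers only slightly in wild type. Your most important change is to measure both classes and keep them apart.

1. Set up replicate cultures of all three lines. Label for 24 hours with 40 µM heptadecanol, with or without 100 µM palmitate.
2. Alongside them, grow vehicle-treated cultures that receive no heptadecanol.
3. Harvest, determine protein, and extract with both a PE and a PC internal standard.
4. Ask the facility for PE(O-39:7) and PC(O-37:4). Express each relative to the standard of its class and to protein.
5. Subtract each marker's normalized abundance in the unlabeled cultures.
6. Make three comparisons per clone and marker. The same clone without palmitate tells you whether labeling really rose. Wild type without palmitate tells you how close to normal it came. Wild type with palmitate lets you judge it in the same medium and see whether your reference moved.
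7. Draw one chart for PE and another for PC, with every group visible. Adding the classes together would conceal their different responses.

When you write it up, don't take the wild-type PC drop as proof of pathway inhibition. One possible explanation is that extra non-ether PC made from palmitate displaces other PC species. Likewise, flat PC in the clones doesn't establish that rescue failed, although it could reflect a deficit that persists.

If PE recovers and PC does not, title the figure "Palmitate rescues ether PE labeling" and put the PC chart right beside the PE one.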